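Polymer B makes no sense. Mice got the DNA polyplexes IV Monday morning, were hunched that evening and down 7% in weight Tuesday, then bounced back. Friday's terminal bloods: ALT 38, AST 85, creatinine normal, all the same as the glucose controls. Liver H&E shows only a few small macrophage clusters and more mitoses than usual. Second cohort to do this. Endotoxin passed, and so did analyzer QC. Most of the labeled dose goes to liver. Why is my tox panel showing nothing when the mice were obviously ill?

You're most likely sampling too late. The mice were ill on Monday night and you bled them four days after dosing. ALT and AST clear with half-lives of roughly a day or less in mice, so a substantial early spike could be gone by Friday. Your histology fits that: macrophage clusters suggest cleanup of dead cells, and extra mitoses suggest their replacement.

There are three plausible contributors, which can overlap:

- Transient liver injury is my first choice, given the distribution and histology. Expect raised ALT and necrosis at 24 hours. Lower the dose or N/P ratio, or remove free polymer, which often drives cationic toxicity.
- An innate immune response could explain the hunching, even with clean endotoxin, because CpG motifs and cytosolic DNA trigger cytokines. Expect high IL-6 and TNF within hours. Less DNA or a CpG-depleted plasmid should help.
- Aggregates may be lodging in lung or liver vessels, especially if breathing changed just after injection. Check size at the dosing concentration and in serum, and mix more dilute or add PEG shielding if needed.

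For the next cohort, keep the dose unchanged and compare glucose, polyplex and polymer alone, with four mice per group at each of 24 and 48 hours. Start the polymer-only arm cautiously, since uncomplexed polymer can be more toxic. Take a small bleed at 2 to 4 hours for cytokines, then terminal blood for ALT, AST, creatinine and platelets, plus liver, lung and spleen for H&E. Record temperature and weight, with humane endpoints covering that first evening.

High ALT with necrosis confirms liver injury, while high cytokines with normal ALT and histology point to a systemic inflammatory reaction. If both are quiet, look at complement activation within the first hour and examine the lungs closely.

Meanwhile, stain your existing blocks for Ki-67 and F4/80. Increases over controls would support injury and repair without using another mouse. For now, I wouldn't record Polymer B as well tolerated at this dose.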